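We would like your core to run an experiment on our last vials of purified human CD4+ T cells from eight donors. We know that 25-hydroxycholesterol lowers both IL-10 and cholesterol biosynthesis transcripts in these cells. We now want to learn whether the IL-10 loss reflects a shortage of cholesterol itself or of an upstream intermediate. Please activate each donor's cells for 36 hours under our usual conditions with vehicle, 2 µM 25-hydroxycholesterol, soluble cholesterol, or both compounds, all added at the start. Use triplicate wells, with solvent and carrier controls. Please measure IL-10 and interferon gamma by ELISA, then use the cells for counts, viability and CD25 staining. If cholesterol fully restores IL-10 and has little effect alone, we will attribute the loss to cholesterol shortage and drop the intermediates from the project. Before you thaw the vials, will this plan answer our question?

The rescue argument requires added cholesterol to replace the end product while the upstream pathway stays suppressed. If both conditions hold, recovery of IL-10 is good evidence against a shortage of intermediates. Several other explanations are already covered. Comparisons within donors remove differences in baseline secretion, while counts, viability, CD25 and interferon gamma would expose a general change in survival or activation.

Continued suppression, however, is assumed and never measured. Soluble cholesterol is usually supplied in methyl-beta-cyclodextrin, with the carrier in considerable molar excess. That need not interfere with an unrelated inhibitor, but this inhibitor is itself a sterol, present at only 2 µM. Added together, the cholesterol preparation could hold 25-hydroxycholesterol in the medium and reduce the dose reaching the cells. The carrier control does not settle this, because empty cyclodextrin extracts membrane cholesterol and behaves differently from the loaded form.

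If the oxysterol were sequestered, biosynthesis would resume, the intermediates would return, and IL-10 would recover. Cholesterol alone might do very little. This is exactly the pattern that would lead the group to abandon the intermediates, even if their loss were the true cause, and no cells would remain to check.

The known fall in biosynthesis transcripts offers a way to tell these outcomes apart. Cholesterol that truly replenishes the cells should keep those transcripts low through feedback. If IL-10 returns while they remain as low as with oxysterol alone, cholesterol shortage is well supported, although transcripts are an indirect measure of flux. If they rebound along with IL-10, the inhibition has been lifted and the rescue cannot distinguish the hypotheses.

How much sequestration will occur is uncertain, but the plan as written cannot exclude it. The vials should be thawed only once the protocol reserves cells from every condition at harvest for quantitative PCR of responsive transcripts, such as HMGCR and HMGCS1. The intermediates should be dropped only if IL-10 recovers while that suppression persists.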